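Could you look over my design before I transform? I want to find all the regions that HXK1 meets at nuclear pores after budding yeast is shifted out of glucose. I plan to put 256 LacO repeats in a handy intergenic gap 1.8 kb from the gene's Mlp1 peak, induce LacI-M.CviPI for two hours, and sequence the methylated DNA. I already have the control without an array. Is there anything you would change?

I would move the insertion to about 7–9 kb from that peak, making sure no other Mlp1 peak lies closer on either side. At 1.8 kb, expect several-fold to over tenfold fewer long-distance contacts, probably because the pore holds the array nearly still. Local methylation would look fine and hide the loss. Keep your present design only as a companion for identifying the closest partners, and report the spacing with both counts. The range is approximate, so comparing the two strains will show how much placement matters at HXK1.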